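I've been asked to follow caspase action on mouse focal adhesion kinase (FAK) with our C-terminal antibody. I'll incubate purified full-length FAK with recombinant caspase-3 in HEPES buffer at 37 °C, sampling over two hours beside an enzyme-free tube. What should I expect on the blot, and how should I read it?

I'll be identifying fragments by size and one epitope, which can mislead if something else supplies a similar molecule. In cells with damaged DNA, something can: FRNK, a 40 kDa protein matching FAK's tail, is newly transcribed while FAK is independently lost. There I'd have to show that the band needs FAK before mapping anything.

But making FRNK takes a gene, polymerase and ribosomes, and my tubes hold only purified proteins. Any new immunoreactive band must come from protein already there.

FAK is a known caspase substrate, so I expect the 125 kDa band to fade as smaller ones accumulate. I'll read enzyme-dependent bands as cleavage products and go straight to mapping the cuts.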